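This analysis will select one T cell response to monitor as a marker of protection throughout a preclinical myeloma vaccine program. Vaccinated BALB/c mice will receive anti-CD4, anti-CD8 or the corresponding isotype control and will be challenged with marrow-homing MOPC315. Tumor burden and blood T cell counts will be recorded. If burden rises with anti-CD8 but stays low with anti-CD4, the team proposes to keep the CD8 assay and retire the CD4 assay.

Retiring the CD4 assay on those grounds assumes that low burden after depletion means the cells contributed nothing. However, anti-CD4 appears to reduce growth of this line in vaccinated BALB/c mice. Restraint by the antibody could balance the loss of protective cells and lead the program to discard a relevant response. Neither a nonbinding isotype nor a blood count excludes this. Marker selection will therefore follow these steps.

1. The study will include unvaccinated, challenged mice given each depleting antibody or its isotype, side by side on the schedule used for vaccinated mice.
2. Once depletion is confirmed, each vaccinated group will be compared with its isotype group. Clear loss of protection will count as evidence that the subset matters. CD8 depletion reverses vaccine protection in this model, and that outcome here will advance the CD8 response as a candidate marker.
3. Growth will then be compared among the unvaccinated groups. Slower growth under anti-CD4 will reveal an effect capable of masking lost protection, whether it works through tumor or host cells. Equal growth will leave open an effect that emerges only after vaccination, such as release of vaccine-induced cells from regulatory T cells.
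4. If growth is slower, we will first attempt a test that spares the tumor any antibody exposure. T cells from vaccinated donors will be divided, CD4 cells will be sorted out of one portion, and each portion will go into separate naive mice before challenge. Because this approach is unproven in this setting, it will begin as a small pilot.
5. Unchanged or improved protection under anti-CD4 will be reported as leaving the CD4 contribution undetermined until an offsetting antibody effect is excluded.

While that contribution remains undetermined, the program will keep both assays.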